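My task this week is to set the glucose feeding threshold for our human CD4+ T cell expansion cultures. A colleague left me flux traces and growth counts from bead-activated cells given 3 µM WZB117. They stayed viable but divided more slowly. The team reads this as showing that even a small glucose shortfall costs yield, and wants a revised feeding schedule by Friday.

I cannot base feeds on this yet. Even 1 µM WZB117 can impair these cells' respiration, whereas shutting down glycolysis takes nearly 100 µM. Slower growth therefore need not mean glucose shortage.

Since labs report differing results, I'll measure oxygen use and acidification together from 1 to 100 µM, allowing 25 minutes in glucose-free, glutamine-containing medium before supplying glucose. A usable dose must strongly blunt the acidification rise while keeping pre-glucose respiration and survival within vehicle scatter. I expect none will, so I'll plan to derive the threshold by lowering and restoring glucose itself.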